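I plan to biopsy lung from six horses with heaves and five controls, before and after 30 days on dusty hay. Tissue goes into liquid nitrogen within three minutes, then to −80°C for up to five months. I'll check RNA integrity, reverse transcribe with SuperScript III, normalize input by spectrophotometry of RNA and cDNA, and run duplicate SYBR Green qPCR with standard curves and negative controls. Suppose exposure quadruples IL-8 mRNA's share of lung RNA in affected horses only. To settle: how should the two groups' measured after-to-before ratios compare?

The after-to-before ratio should be about 4 in horses with heaves and about 1 in controls. At near-perfect amplification efficiency, IL-8 will cross threshold roughly two cycles earlier after exposure in affected horses, with no consistent shift in controls.

Normalizing to RNA input measures IL-8 as a share of lung RNA, which is exactly the quantity assumed to quadruple. Each horse supplies its own baseline, so stable differences between animals cancel, and the standard curves account for amplification efficiency.

Could preservation, extraction or reverse transcription distort those ratios? To create or erase the contrast, recovery of IL-8 would have to shift severalfold specifically in the post-exposure samples of one group. Nothing here suggests that. Freezing within three minutes leaves little time for decay, RNA in frozen tissue keeps well for five months at −80°C, and the integrity check would expose a badly degraded biopsy. Differences in total extraction yield are removed by equalizing RNA input. Reverse transcription varies somewhat between tubes, typically by a fraction of a cycle, but both groups go through the same procedure, so this adds scatter without favouring either. Any effect of the baseline biopsies being stored 30 days longer is also shared.

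Individual horses will not land exactly on the expected values. Summarized as geometric means, however, the ratios should sit near 4 and 1, making the heaves group's ratio about four times that of the controls.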